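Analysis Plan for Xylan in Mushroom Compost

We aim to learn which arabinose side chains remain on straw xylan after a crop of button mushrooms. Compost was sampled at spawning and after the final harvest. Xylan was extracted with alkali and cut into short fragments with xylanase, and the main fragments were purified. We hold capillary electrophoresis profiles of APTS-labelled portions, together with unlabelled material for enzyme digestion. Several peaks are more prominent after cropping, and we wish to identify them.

Assignments will rest on parallel GH62 and GH51 digests. GH62 can fail to remove a single arabinose when an adjacent xylose carries arabinose or glucuronic acid, even with a high dose and long incubation, whereas GH51 can still remove it. GH62 alone could therefore make heavily decorated fragments appear free of arabinose.

1. We will first test both enzymes on known isolated and adjacent substitutions under our conditions. The evidence is qualitative, covers few enzymes and is inconsistent between laboratories.

2. For each candidate structure, we will list every side chain's linkage, any capping sugar and any substitution on either neighbouring xylose. We will predict GH62 cleavage for isolated, uncapped arabinose. For crowded arabinose, we will predict an unmoved peak and little free sugar, unless our enzyme proved tolerant.

3. Separate aliquots will receive GH62, GH51 or buffer for 24 hours before labelling. Each batch will include a substrate with isolated arabinose to reveal inactive enzyme.

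4. Cleavage by both enzymes will be scored as probably isolated arabinose, and cleavage by GH51 alone as probably crowded arabinose. Fragments resisting both may lack arabinose or carry a cap. These will receive a GH3 xylosidase known to remove xylose caps, although crowding might block it too. Likewise, resistance to GH115 glucuronidase will not exclude glucuronic acid beside an arabinose-bearing xylose.

5. Shifts will be judged against the buffer aliquot, since branched fragments do not migrate by sugar count. Fully debranched products must migrate with the expected linear standard.

6. Positions and linkages will be established by tandem mass spectrometry or NMR, because resistance proves neither.

We will then compare the fragment classes between sampling dates. Conclusions will cover short, alkali-treated fragments and will not extend to intact xylan, doubly substituted xyloses, or acetylated or feruloylated material.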